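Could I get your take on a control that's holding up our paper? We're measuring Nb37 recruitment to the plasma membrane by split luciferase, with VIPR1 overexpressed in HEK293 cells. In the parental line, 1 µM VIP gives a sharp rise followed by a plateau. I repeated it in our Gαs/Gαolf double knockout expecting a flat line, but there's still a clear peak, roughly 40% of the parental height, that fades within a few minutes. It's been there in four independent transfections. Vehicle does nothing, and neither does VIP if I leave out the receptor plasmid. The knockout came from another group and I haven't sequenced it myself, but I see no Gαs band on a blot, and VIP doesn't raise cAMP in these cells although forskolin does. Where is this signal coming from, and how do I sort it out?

It's most likely Gq/11. VIPR1 activates it at the plasma membrane, and Nb37 responds with a brief peak like yours. Your blot and cAMP results make residual Gαs unlikely.

Test both lines on one plate:

- Pretreat with 1 µM YM-254890 for 30 minutes at 37 °C to block Gq/11, and keep it present throughout.
- Run matched 0.1% DMSO, with vehicle wells for each pretreatment.

The knockout peak should vanish, and the parental peak should shrink. That shows Gq/11 dependence, although it doesn't prove direct binding. If it survives, add pertussis toxin at 100 ng/mL overnight to block Gi/o, then substitute an irrelevant nanobody with the same tag to check for a membrane or luciferase artifact. If that's flat, sequence the knockout for an altered Gαs your antibody misses.

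For the paper, report the parental response with YM-254890 as the Gs component, since the untreated trace overstates it, and show that re-expressing Gαs restores the plateau.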